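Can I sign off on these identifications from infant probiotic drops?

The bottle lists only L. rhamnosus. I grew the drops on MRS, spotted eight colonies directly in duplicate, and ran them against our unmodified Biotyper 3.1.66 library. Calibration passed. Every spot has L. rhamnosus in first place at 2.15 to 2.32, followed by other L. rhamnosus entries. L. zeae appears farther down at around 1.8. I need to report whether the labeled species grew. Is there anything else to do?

Yes, you can sign off on L. rhamnosus in the normal way.

The name L. zeae deserves attention on this library when it is the best match for a directly spotted probiotic colony and scores between 1.7 and 2.0. Such a colony is most likely L. rhamnosus that has matched its own numerous references poorly, and the first follow-up would be an L. rhamnosus PCR.

Your best match is already L. rhamnosus, comfortably above 2.0, on every spot. These colonies have found their own references. The known confusion runs toward missing L. rhamnosus, and it gives no reason to distrust a strong call of that species. Related organisms have similar protein profiles, so a relative with a lower score is an ordinary feature of a ranked list.

All that remains is your routine review.

1. Check that the target positions correspond to the right colonies and that your usual controls were acceptable. File the passing calibration with the run.
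2. Record the top name and score for each spot, and note that the duplicates agree.
3. Apply your laboratory's species acceptance rule. Your scores clear the commonly used threshold of 2.0, and L. zeae is well behind.
4. Compare the result with the bottle. Its one listed species has been recovered, so there is no missing organism to pursue.
5. Report that L. rhamnosus was cultured and identified by direct-spot MALDI-TOF, giving the library version, the number of colonies and the score range.

The lower-ranked hit does not call for formic acid respotting, PCR or sequencing, and it should not be listed as a second organism. Just keep the conclusion to the question you were asked. Your result shows that the labeled species grew, while strain identity and the absence of rare contaminants would be separate questions.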